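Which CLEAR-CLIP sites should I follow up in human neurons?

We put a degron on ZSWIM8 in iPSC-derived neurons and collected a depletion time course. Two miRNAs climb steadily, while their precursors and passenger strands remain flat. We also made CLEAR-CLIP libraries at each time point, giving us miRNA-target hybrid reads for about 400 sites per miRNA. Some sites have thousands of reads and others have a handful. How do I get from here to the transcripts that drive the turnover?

Choose by the strength of 3′ pairing, and leave your low-read sites in contention. CLEAR-CLIP relies on ligation, as CLASH does, so a well-expressed ordinary target that ligates easily can far outnumber a trigger. Extra time points do not remove that problem. What usually distinguishes a mammalian trigger is enough pairing to the miRNA's 3′ end to alter AGO's conformation.

1. Add about 10 nucleotides to the upstream side of every peak and model its duplex with the miRNA.
2. Retain perfect seed matches (6mer, 7mer-A1, 7mer-m8 or 8mer) in 5′ UTRs, 3′ UTRs or noncoding transcripts, including nuclear ones.
3. Remove duplexes in which a mismatch run after the seed exceeds seven nucleotides.
4. Require an unbroken stretch of at least six base pairs in the miRNA's terminal 13 nucleotides.
5. Require vertebrate phyloP above zero for the seed match and, separately, for the 3′-pairing segment.
6. Give RNAhybrid the target and only the miRNA's 3′ region. Order the sites by minimum free energy, starting with the most negative. This sets your testing order.
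7. Pick roughly three per miRNA that your neurons express. Your depletion already shows that turnover depends on ZSWIM8 in these cells.
8. Silence each by CRISPRi. Count a hit only when two guides increase the miRNA without increasing the passenger.
9. Delete the genomic site for each hit, and be prepared for a sizable share to fail here.
10. Deplete ZSWIM8 in the deletion lines. A further rise suggests another trigger, so combine deletions. A minor trigger may become visible only once the main one is gone.

Reports from different groups do not all agree. Before buying guides, check where established pairs such as NREP and miR-29b land in your ranking, remembering that the rules were built around such examples.

Most candidates will probably be negative. Should all fail, look into redundant triggers, incomplete silencing and cell state before admitting sites with poorer conservation or pairing.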